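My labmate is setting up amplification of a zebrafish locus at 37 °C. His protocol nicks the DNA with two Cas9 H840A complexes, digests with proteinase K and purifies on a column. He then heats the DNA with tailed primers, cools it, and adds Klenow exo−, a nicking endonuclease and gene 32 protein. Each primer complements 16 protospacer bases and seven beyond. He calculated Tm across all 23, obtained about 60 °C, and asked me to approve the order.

His calculation is appropriate. The bases beyond the protospacer need their own Tm above 50 °C when Cas9 remains on the DNA during amplification. In that arrangement it apparently stops the approaching polymerase, leaving first-round strands that can pair only with the other primer's overhang. Here, proteinase K and the column remove Cas9 before any polymerase is added. Klenow can copy through the opposite protospacer, so all 23 bases have partners and belong in the Tm. Approve the primers as drafted and run the reaction with the usual controls.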